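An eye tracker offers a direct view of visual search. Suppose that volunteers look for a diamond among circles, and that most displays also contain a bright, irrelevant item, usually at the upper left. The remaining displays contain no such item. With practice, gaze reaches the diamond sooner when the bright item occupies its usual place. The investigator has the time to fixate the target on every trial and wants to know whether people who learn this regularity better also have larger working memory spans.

The natural first move is to correlate span, Y, with S, the rare-location time minus the usual-location time. However, someone whose gaze is easily captured has more time to save, so S partly measures distractibility.

The distractor-free displays let you test this. Define capture, C, as rare-location time minus distractor-free time. Use different rare-location trials for S and C, so that they share no trial noise. Report the raw correlation alongside

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)],

giving intervals for both. Noisy capture scores leave some confounding, so prefer a hierarchical model of all three conditions and span where feasible.

A few extreme observers can also make S look dependable. Estimate each measure's reliability from thousands of random within-condition splits, corrected by 2r/(1+r). Flag outliers on the odd-versus-even plot using squared minimum covariance determinant distances above 13.8, then recompute reliabilities and correlations without them.

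Credit learning only if the association survives both checks. Eye tracking has not been shown to make suppression scores reliable, and with reliability near zero a null result says little.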